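If a gene delivery vector has two listed receptors, you'd assume that either will do. Yet BaEV-coated vectors barely enter human cells bearing only the one called ASCT1. The standard dose was set on cells that also had the better receptor, so it greatly overpromises.

A microbiologist, thinking of broth, assumes that clear means sparsely populated. But clear agar near swimming Bradyrhizobium can be crowded, possibly because the agar masks cells that have swum ahead. Both people expect the new case to resemble their reference.

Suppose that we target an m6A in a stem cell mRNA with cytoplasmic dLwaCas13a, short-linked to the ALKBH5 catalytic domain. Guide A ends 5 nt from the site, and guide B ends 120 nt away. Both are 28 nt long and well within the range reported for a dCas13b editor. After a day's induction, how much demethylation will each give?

That range describes another molecule, and using it hands ours abilities that it may lack. It is our standard dose, our broth. You'd predict two successes, but should expect two failures, and might wrongly declare the enzyme dead. The isolated domain may simply bind RNA too weakly to work at a distance.

Surely A is close enough, and leaves the base conveniently single-stranded? For this editor, on admittedly slender evidence, even 3 nt away is too far. The spacer has to cover the methylated adenosine. So take the reverse complement of −14 to +13 around it, compare a second overlapping window, and look for partial removal by SELECT. Keep A and B as likely negative controls.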